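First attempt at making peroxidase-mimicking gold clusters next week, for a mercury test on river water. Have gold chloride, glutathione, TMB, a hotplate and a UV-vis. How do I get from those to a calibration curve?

Make glutathione-capped clusters, confirm that they oxidize TMB, then measure how mercury changes that activity. Mix 1 mL of 20 mM gold chloride with 8.56 mL ultrapure water and 0.3 mL fresh 100 mM glutathione. Add 140 µL of 1 M NaOH and check that the pH is about 10, since growth in base gives much more active clusters. Stir, capped, in a 70 °C bath for 24 hours. Expect a clear solution with no 520 nm peak. Dialyze overnight at about 3 kDa, since leftover glutathione binds mercury and suppresses the color.

You'll also need hydrogen peroxide, acetate buffer and a certified mercury standard. The readout needs acid, so start with 100 µL clusters per mL of reaction, 0.5 mM TMB (from a DMSO stock) and 100 mM peroxide in 0.1 M acetate at pH 4. Adjust clusters or peroxide until absorbance at 652 nm reaches 0.5 to 1 in 20 minutes.

Next, preincubate clusters for 15 minutes with a blank and 10 nM to 10 µM mercury, keeping acidity matched. Add substrates and read at a fixed time. Mercury usually inhibits clusters, though it can enhance some gold preparations. Higher activity may not mean a better mercury response, so compare a small batch made without NaOH. Plot percentage change against concentration, then repeat in triplicate across the linear region.

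Filter river samples and check spike recovery, using standard additions if it's poor. Most rivers fall well below this assay's range, so trace measurements need cold vapor atomic fluorescence. Collect everything containing mercury as hazardous waste.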